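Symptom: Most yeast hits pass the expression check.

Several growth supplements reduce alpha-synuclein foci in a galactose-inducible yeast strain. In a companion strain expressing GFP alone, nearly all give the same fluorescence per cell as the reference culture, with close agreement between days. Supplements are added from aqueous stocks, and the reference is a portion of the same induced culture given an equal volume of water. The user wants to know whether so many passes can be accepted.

Diagnosis: A high pass rate can be false if something added to the reference has dimmed it. In RNAi work, for instance, a negative-control dsRNA can knock down an unintended host gene and reduce reporter output. Candidates causing a similar reduction then appear unchanged, which is why such controls need checking against untreated cells and an independent control.

Here the reference receives only water, in the volume that every other culture also receives. It carries nothing that could silence a gene and represents normal induced expression. The straightforward reading applies: these supplements have little effect on output from the promoter.

Action: Keep the existing reference. Subtract autofluorescence, express each culture's signal as a fraction of that day's reference, and calculate a confidence interval across days. Accept supplements whose intervals fall within your allowed change. That allowance should be smaller than the expression loss that reduces foci by itself, which you can establish by varying induction. Move the accepted supplements on to the usual follow-up assays, starting with those that affect GFP least.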